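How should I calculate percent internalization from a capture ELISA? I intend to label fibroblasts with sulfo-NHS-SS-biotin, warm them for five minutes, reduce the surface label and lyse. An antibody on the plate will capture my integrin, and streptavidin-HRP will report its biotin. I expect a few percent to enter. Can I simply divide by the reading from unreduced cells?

That ratio will run high, because reduction leaves some biotin on the surface, and the plate cannot tell it from internal label. At your expected uptake, a residual of around 2% could supply a third to half of the reading. Other labs' figures won't settle this, since some get far less and others more.

Add labeled cells that stay cold throughout, and strip and process them identically. Subtract the unlabeled-cell blank from all readings, then divide by the cold, unreduced total. Call the never-warmed fraction r, and estimate uptake, f, as the warmed fraction minus r. The share of signal coming from the surface is r(1 − f) / [f + r(1 − f)].

If that share is negligible, subtraction suffices. Otherwise, give stripped, intact cells 25 µg/mL free streptavidin for 30 minutes on ice, and wash extensively before reductant-free lysis. This hides surface label on HeLa cells, but its persistence through lysis and capture isn't established. Adopt it if your ELISA shows r falling with f unchanged, and report the subtracted value in either case.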